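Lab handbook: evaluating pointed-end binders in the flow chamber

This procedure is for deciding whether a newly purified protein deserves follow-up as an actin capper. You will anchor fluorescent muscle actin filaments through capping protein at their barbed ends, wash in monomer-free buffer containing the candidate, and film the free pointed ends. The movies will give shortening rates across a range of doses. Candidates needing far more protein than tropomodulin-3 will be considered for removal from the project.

1. Test growing ends before removing anything. In bulk assays on purified skeletal muscle actin, human SH3BGRL and SH3BGRL-3 need roughly 100 to 250 times more protein to slow shortening than to inhibit growth. Tropomodulin-3 does not. Your candidate could follow either pattern, and washout movies cannot tell you which.

2. Supply 2 µM actin monomers in polymerization buffer, with the candidate at zero, 1/100, 1/10 and 1 times its half-maximal dose for shortening. Measure pointed-end lengthening. The low doses expose potency that washout misses.

3. Run a chamber with 0.2 µM tropomodulin-3. If nothing inhibits, check barbed-end capping, since free barbed ends would keep growing.

4. Look for extra filaments if only the candidate fails. Both SH3BGRL proteins start new filaments at micromolar doses, so follow the original anchored ones when measuring rates.

5. Let growth settle the verdict. If halving it takes about the full dose, one midpoint suffices. If low doses inhibit strongly, keep the candidate, titrate it beside tropomodulin-3 in both directions, and report separate growth and shortening midpoints.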